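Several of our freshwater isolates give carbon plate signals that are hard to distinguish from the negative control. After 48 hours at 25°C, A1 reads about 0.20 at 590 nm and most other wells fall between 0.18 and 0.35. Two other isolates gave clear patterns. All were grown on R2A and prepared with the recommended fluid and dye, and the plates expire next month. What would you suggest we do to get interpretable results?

My best bet is that these isolates are slow or inactive under the kit conditions. Your two clear patterns argue against bad plates.

- Reincubate the plates, protected from drying, and read daily to day 7. Trust wells that rise steadily above A1 in replicates.
- Repeat with young, washed cells at two to three times the density, near their preferred growth temperature.
- Try 0.005 to 0.01% yeast extract for missing growth factors, including in A1.

Before using more plates, test one isolate in fluid plus dye, with and without dilute R2A broth. Color with broth points to nutritional needs, while none suggests inhibition by the fluid or dye. In that case, measure growth without dye in a dilute mineral medium containing individual substrates.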